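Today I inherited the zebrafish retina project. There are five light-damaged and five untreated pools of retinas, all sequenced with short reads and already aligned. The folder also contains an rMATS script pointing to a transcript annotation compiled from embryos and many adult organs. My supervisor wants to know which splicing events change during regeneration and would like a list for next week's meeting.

What will this script actually test? Its templates come from the annotation, so embryonic isoforms get compared even if retina never makes them. I could get a much longer list from the very same reads, part real and part fictitious. Presumably the absent forms pick up reads from shared junctions, though that explanation is untested. Lowering P won't fully rescue me, as counts can shift convincingly for a path that isn't there.

So my main job is to verify both paths per event. I have no long reads or independent retinal transcript set, which means I need split reads on every defining junction. For cassette exons I'll inspect all three individually. I'll pool damaged and untreated samples so that injury-specific forms count.

I'll also run these BAMs against a gently trimmed annotation of isoforms supported in either group, match by coordinates with label swaps allowed, and flag broad-only calls. Those with support stay.

My slide will show unsupported over total significant calls for each annotation at a few read minimums. I'll call the list provisional until RT-PCR confirms the important events.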